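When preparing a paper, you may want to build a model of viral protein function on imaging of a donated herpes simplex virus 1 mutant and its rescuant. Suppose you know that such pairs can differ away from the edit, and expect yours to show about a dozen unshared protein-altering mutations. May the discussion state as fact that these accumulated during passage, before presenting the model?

No. Passage does add mutations, and plaque purification fixes existing variants, but gradual divergence is only one possible explanation for a mismatched pair. A stock mix-up is another.

1. Sequence the full genomes of the stocks you image, because this reveals differences whatever their origin, while a locus check misses them.
2. Using one reference, verify the edit and tabulate unshared substitutions, indels, large deletions and foreign sequence. Include coding effects, frequencies (supporting reads over total reads) and unresolved regions, so that readers can judge the match.
3. State those differences as findings and their origin as a possibility, because the table does not establish the stocks' history.
4. Secure the phenotype before building on it, since an unshared mutation might cause it. Use a sequenced pair sharing essentially all near-fixed variants outside the edit, or show it in independent, sequenced mutants and not in several intact viruses.

Write that the mismatch "may reflect divergence during passage or a stock mix-up", and hold the model back until step 4 is satisfied.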